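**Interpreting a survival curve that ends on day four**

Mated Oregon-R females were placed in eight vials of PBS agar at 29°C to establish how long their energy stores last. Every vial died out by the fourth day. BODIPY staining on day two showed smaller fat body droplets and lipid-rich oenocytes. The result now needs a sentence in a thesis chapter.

Writing "reserves last four days" could understate their duration, because PBS agar can bring death forward even when replicates match and fat is visibly being used. Rerun with a parallel set on holidic mineral base, meaning that diet's buffer, salts and trace metals alone, set in 2% agar. Expect longer survival, about ten days at most, and stain past day five, when small droplets appear in fat body beside the oenocytes. Evidence remains slim, so rely on your own comparison, and measure leftover glycogen and triglyceride in dying flies before claiming exhaustion.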